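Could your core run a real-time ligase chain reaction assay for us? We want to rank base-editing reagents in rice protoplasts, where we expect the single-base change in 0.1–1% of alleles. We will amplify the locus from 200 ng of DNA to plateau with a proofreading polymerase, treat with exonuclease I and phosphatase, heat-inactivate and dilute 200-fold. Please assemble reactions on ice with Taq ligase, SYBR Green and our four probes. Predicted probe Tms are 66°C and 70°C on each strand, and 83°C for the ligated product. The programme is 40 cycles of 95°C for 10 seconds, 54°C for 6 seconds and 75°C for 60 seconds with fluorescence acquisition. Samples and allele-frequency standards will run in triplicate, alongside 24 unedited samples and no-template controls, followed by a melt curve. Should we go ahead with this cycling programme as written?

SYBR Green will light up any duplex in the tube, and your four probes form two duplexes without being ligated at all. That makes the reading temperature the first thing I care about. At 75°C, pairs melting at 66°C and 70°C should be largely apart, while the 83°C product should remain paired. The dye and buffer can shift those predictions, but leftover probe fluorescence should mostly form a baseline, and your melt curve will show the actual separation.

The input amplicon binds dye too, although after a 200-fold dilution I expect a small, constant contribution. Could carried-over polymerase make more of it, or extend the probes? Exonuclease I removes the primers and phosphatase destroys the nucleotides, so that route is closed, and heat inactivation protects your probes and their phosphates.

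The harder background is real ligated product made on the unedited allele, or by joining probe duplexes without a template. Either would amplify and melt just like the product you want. So where in the cycle could those errors happen? You have limited the 54°C step to six seconds, but the reaction then spends ten times as long at 75°C, and a thermostable ligase does not switch off while we read. A Tm is only the midpoint of melting. Five to nine degrees above it, probes in large excess will still bind briefly to unedited template and to one another. That may be too little duplex to trouble the fluorescence, yet enough for an occasional false join, which later cycles amplify. With only one edited allele in a thousand, a small rise in that background could hide your weaker reagents. The unedited samples would reveal the loss of sensitivity, but could not undo it.

I cannot say how large the effect would be, but the full minute buys you nothing once the plate has been read. I would cut the 75°C hold to the shortest acquisition our cycler reliably supports, keep the other steps, and establish the detection limit from your standards and 24 unedited samples at that timing.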